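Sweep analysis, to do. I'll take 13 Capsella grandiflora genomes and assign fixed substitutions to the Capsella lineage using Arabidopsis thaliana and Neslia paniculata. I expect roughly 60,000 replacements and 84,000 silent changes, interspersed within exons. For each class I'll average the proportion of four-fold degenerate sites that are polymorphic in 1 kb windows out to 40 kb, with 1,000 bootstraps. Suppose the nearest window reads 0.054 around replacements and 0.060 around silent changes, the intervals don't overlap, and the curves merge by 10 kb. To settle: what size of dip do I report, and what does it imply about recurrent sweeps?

The signal begins as mutations at four-fold sites, which must survive drift and linked selection, appear among 26 chromosomes, and be assigned to windows around substitutions. At the first step, mutation rate could mislead, because substitutions accumulate where mutations are frequent and those regions are also more polymorphic. However, both classes are substitutions, interspersed within the same exons, so they largely share this enrichment. Even if replacements ignored local mutation rate entirely, a 10% gap would require that rate to vary by roughly a third of its mean at the kilobase scale. Since both respond to it, the residual should be much smaller. Dividing each window by four-fold divergence would confirm this.

Next, variants can be lost to background selection as well as to sweeps. Interspersion again makes that loss largely common to both curves. Replacements also tend to accumulate in less constrained genes, where background selection is, if anything, weaker, so this is unlikely to create the dip.

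At the averaging step, some true signal is left behind. Neutral replacements and old sweeps contribute little, while silent changes near adaptive replacements share their depleted diversity. These effects shrink the contrast, so it measures the average additional loss around replacements and understates the loss from an individual recent sweep.

The dip to report is 0.006 in the proportion of polymorphic sites, or 10% relative to silent substitutions (0.006/0.060), in the nearest 1 kb, disappearing by about 10 kb. Its interval should come from the bootstrapped ratio. This supports recurrent sweeps associated with amino acid substitutions, with narrow footprints as expected in a large, recombining, outcrossing population. It does not mean that 10% of replacements were adaptive or that genome-wide diversity is reduced by 10%, since estimating either requires a model of sweep rate and strength.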